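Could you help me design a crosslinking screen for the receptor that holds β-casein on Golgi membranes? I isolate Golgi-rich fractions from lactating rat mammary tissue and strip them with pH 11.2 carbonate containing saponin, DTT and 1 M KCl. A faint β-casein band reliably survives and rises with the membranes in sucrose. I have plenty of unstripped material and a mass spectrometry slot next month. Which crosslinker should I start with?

Before choosing a crosslinker, establish that there is bound β-casein to capture. Carbonate does not fully empty casein-filled organelles, even with your additives. Leftover contents can float with membranes, so you could be seeking a receptor for unextracted cargo. You need to open the vesicles while also dissociating the casein micelles.

Keep everything at 4°C with protease inhibitors.

1. Dilute 100 µg of unstripped Golgi protein five- to tenfold to 250 µl in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. Do not increase the Tween, since 1% removes some bound αs1-casein.
2. After 30 minutes, spin at 110,000 g for one hour and save the supernatant.
3. Wash the pellet for 15 minutes in 10 mM HEPES pH 7.4 and repeat the spin.
4. Resuspend in 0.5 ml of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA. Mix in 1.5 ml of 80% sucrose in that buffer.
5. Overlay with 2 ml of 40% and 0.5 ml of 10% sucrose, then spin at 35,000 g for 15 hours.
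6. Take 1 ml fractions from the top. The first three hold the floating membranes.
7. Blot every fraction, the supernatant and the pellet for both caseins, calnexin and soluble protein disulfide isomerase (PDI). Include an unpermeabilised control.

Calnexin should float and essentially all PDI should reach the supernatant. If PDI lingers, extraction is still incomplete. Support for this buffer is only qualitative, so run your carbonate treatment alongside it.

I expect β-casein to vanish from the gradient. That would remove the basis for your screen, although weak binding in vivo would remain possible. Any αs1-casein that still floats is better bait, but its retention alone cannot tell you whether it binds a protein or lipid.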